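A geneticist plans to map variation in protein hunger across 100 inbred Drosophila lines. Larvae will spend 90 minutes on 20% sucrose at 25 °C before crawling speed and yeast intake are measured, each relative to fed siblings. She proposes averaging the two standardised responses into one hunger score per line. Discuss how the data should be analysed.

Model answer: Inherent differences in vigour between lines are already allowed for by the fed siblings. The weak point is the pooling, which assumes that two responses to one treatment measure one state. Where a treatment induces several states, an average can blend traits with different causes.

Sucrose at this strength removes dietary protein and probably body water as well. A line sensitive to water loss would score as unusually protein-hungry, so loci could be misassigned and real appetite signals diluted.

The treatment approximately doubles drinking, and crawling recovers on water with no protein at all. Raised yeast intake therefore does not establish the cause of raised speed, and the two should be mapped separately, each with its own rescue. For speed, she should compare larvae given 15 minutes on water with fed larvae and those left on sucrose, treating only the unrecovered part as possibly nutritional. For appetite, she should check that complete food with 20% sucrose prevents the rise in yeast intake.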